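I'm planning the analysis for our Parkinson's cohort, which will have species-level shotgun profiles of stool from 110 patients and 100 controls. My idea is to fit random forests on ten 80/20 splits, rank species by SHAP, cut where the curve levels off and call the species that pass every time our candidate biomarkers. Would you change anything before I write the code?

I would rank by Gini importance. With that cutoff and unanimity rule, SHAP leaves fewer gut species at about the same AUC, so your accuracy would never alert you.

Train 20 forests per split, average `feature_importances_`, sort the averages and take the species above the knee. Then intersect the ten lists.

Not every lab sees this gap, so score those same forests with SHAP too, and count unanimous species both at each knee and with equally long rankings. Take your candidates from Gini unless those counts contradict its advantage.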